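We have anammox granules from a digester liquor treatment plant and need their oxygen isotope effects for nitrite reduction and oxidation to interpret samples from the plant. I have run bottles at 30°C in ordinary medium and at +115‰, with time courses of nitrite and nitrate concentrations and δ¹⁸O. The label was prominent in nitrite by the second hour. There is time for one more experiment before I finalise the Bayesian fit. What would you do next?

Use that experiment to learn whether your answers depend on the water. Such early labelling indicates fast oxygen exchange with nitrite. If the model captures it imperfectly, the fitted effects can slide with enrichment, and one fit across your two extremes would fold that bias into the result.

Set up three bottles each at natural abundance, +25, +55 and +110‰, with every granule batch represented at every level.

Give the nitrite balance an exchange term, k(δwater + 12‰ − δnitrite), measuring the abiotic part of k and fitting the biological part. Write fresh nitrate as ⅔δnitrite + ⅓δwater − E, with E = ⅔εoxidation + ⅓εwater, the last term covering water incorporation.

The decisive step is to obtain twelve independent fits and plot each parameter against water δ¹⁸O. Do not exempt E because its posterior is tight. Share parameters only if nothing trends. Otherwise, scan fixed, common values of k and carry any unresolved drift as model uncertainty.

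Let the priors span both signs, and check that the posteriors move away from them. For plant samples, lean on the unlabelled estimates, whose accuracy is still unproven, and test the full range. Use the heaviest bottles chiefly to constrain exchange, reassessing its rate at the plant's biomass density.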